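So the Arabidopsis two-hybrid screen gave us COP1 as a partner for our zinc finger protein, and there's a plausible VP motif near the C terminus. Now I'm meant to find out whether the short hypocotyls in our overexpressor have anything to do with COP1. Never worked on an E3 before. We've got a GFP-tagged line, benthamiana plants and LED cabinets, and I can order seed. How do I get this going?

Start with hypocotyl measurements in dark and light, and order seed now, because crosses are the slow part. COP1 degrades growth inhibitors such as HY5 in darkness. Your protein could be another such substrate, or its excess VP motif could occupy COP1 and spare HY5.

1. Order cop1-4, cop1-6 and hy5-215, assuming your line is Col-0, plus insertion mutants for your gene. These cop1 alleles are weak, whereas nulls die as seedlings.

2. Sow wild type and your overexpressor on half-strength MS without sucrose. Stratify for three days, give six hours of white light, then grow for four days at 22 °C in darkness or red, blue or far-red light, starting around 20, 10 and 2 µmol/m²/s respectively. Measure 25 seedlings per condition in three sowings. Shortening only in light fits a substrate cleared in darkness, while short dark-grown seedlings with open cotyledons suggest COP1 is overwhelmed.

3. Blot for GFP in dark-grown seedlings, with and without about six hours of light or 50 µM MG132. A substrate should accumulate with either. Harvest under dim green light, and probe HY5 too, since a rise would suggest competition.

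4. Change the VP pair to alanines and retest binding in yeast and by co-IP in benthamiana. Infiltrate at an OD600 of about 0.4 per strain with p19, and harvest after two to three days. Use MG132 for binding, and omit it when asking whether COP1 lowers your protein.

5. Cross your line to the cop1 and hy5 mutants, allowing about six months for homozygotes. More protein in dark-grown cop1 supports the substrate model, while losing the phenotype in hy5 points to action through HY5. Since cop1 is already short, no further shortening is weak evidence.

6. Meanwhile, transform in wild-type and VP-mutant constructs and compare several lines each. This best separates the models, because a substrate escaping COP1 should give a stronger phenotype, whereas a competitor that cannot bind should lose it.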